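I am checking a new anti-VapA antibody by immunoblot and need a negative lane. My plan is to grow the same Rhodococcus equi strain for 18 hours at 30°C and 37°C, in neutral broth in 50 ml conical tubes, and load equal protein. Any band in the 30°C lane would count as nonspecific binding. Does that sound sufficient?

Move both cultures and their starters into glass. Some plastic tubes trigger real VapA production at 30°C, so your rule could reject a good antibody. With glass, expect a band at 37°C and none at 30°C. If you need the conicals, blot cultures from several tubes per lot beside glass-grown cultures, all at 30°C with matching fill and shaking. Keep only lots indistinguishable from glass, and write down their numbers, since another lot may behave differently. Few strains have been examined, so this also checks how yours responds.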